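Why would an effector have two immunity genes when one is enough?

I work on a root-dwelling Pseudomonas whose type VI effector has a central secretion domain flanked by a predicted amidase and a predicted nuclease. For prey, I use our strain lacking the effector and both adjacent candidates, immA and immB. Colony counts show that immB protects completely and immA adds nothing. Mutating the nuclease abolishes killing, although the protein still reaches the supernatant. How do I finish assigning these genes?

Best answer: Add a second prey species. Your strain may tolerate a working amidase even without immunity, leaving immA nothing to rescue. Secretion blots and catalytic mutants would look just as they do now, so they cannot settle this.

1. Express each domain separately in laboratory E. coli, giving the amidase a periplasmic signal peptide. Use the secretion domain alone as a control. Toxicity shows susceptibility, though not delivery.

2. Identify your attacker's other effectors, ideally by comparing wild-type and secretion-deficient secretomes, since some may be encoded far from the secretion cluster. E. coli lacks immunity to them, and their killing would swamp your signal.

3. Delete those effectors and yours, keeping immunity and structural genes. This attacker must still secrete Hcp yet kill no more than a secretion-deficient mutant. Leftover killing suggests a missed effector. If deletions impair secretion, use catalytic inactivation.

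4. Supply empty vector, the full effector or either single-toxin truncation with the whole secretion domain. Include a secretion-deficient control. Verify that each protein is secreted and that the full effector restores killing.

5. Give both E. coli and your deleted kin empty vector, immA, immB or both.

6. Compete every attacker against both panels, starting at four attackers per prey cell for four hours on agar. Adjust until the full effector clearly separates from empty vector, and compare log prey counts within each species.

Assign a pair when one gene, but not the other, protects against a truncation. If the amidase kills only E. coli, its activity depends on the prey. Prey susceptible to both domains should need both genes against the full effector.

Evidence for this kind of resistance is limited, and its frequency is unknown. E. coli may also resist, so if neither prey dies, try other species or conditions before calling the amidase inactive.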